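How can something be badly impaired and still test normal? Mice with a less sensitive appetite receptor cut their feeding normally after a customary dose of its activator, because that dose drives even a poor receptor to full effect.

Platelets whose motor protein myosin is mildly inhibited pull with about half their usual force. They nevertheless look normal on glass, probably because spreading takes little motor activity. Each output levels off early.

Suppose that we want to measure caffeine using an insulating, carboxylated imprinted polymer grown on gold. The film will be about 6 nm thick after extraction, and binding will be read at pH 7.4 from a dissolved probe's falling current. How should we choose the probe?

Current also levels off: once the surface reaction outpaces diffusion, moderate obstruction scarcely registers. A readily reacting probe would resemble the generous dose, and bound caffeine the hidden defect, making a useful film seem inert.

The remedy here is a probe that the emptied film still hinders. In thin poly(indole-3-acetic acid), ferricyanide qualifies, whereas ferrocenedimethanol and hexaammineruthenium, though blocked before extraction, miss rebinding. That ranking needs checking for our polymer. Start with 10 mM ferricyanide and compare all three on bare, coated, extracted and rebound electrodes. Require an extracted peak clearly below bare, then choose the largest fractional drop beyond that of non-imprinted controls.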